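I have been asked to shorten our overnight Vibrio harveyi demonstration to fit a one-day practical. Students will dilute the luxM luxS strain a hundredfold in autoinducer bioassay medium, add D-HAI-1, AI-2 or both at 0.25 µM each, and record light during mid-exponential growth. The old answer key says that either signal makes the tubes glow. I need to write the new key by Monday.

Does the old key describe the same signals? Probably not, because CqsA is intact, so those overnight tubes could have accumulated CAI-1. My students' young cultures should have little, and with two receptors still driving the relay, HAI-1 will barely lift repression. I'll write that HAI-1 alone gives around a thousandth of AI-2's light, while the pair gives about twice as much as AI-2. That boost will show that the HAI-1 works. Not every lab sees this pattern, so I'll rehearse with both same-day and overnight readings before printing anything.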